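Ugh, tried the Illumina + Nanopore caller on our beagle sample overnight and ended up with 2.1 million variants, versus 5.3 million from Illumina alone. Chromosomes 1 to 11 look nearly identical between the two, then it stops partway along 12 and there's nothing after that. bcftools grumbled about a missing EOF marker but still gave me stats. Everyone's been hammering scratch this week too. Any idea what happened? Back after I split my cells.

Your VCF is truncated, most likely because scratch filled up or you hit your quota mid-write. The 2.1 million is just what bcftools could read before the cut.

1. Search the log for "No space left" or "quota exceeded", as space may have been freed since. If either appears, move both output and temporary directories somewhere roomier.
2. Otherwise, check the scheduler (sacct on Slurm) for a timeout or memory kill, and raise that limit.
3. If the job finished cleanly, look for an intact original and recopy it.

Keep the intermediates, since you may only need to redo the final merge. Failing that, rerun by chromosome from the start of 12 and join those to 1 through 11. Before comparing again, confirm that the file indexes without warnings and covers all 38 autosomes plus X.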